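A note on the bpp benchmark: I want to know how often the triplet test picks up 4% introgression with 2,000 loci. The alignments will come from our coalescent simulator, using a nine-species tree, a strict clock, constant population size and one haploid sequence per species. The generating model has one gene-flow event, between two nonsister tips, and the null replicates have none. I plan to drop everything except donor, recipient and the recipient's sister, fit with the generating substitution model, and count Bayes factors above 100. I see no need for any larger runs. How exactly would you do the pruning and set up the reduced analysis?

My first concern is whether three species cut from nine still follow the model I would fit. Under the coalescent, dropping sequences leaves the genealogical distribution of the retained ones unchanged. Merged branches could conceal population size changes, but size is constant here. An omitted donor could create ghost introgression, but both participants in the only event are retained. The strict clock and matching substitution model remove rate differences and model mismatch as competing explanations.

One sequence per species leaves some tip population sizes unidentifiable, yet gene flow between nonsisters still changes topology frequencies and coalescence times. The null replicates are a fair reference provided they share the remaining parameters and receive identical treatment. I am confident that the reduction is sound for measuring this triplet test's power.

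I would therefore extract the same three rows from every alignment, keeping all 2,000 loci and all sites, including those that become invariant. If the sister is a clade, I would choose one representative in advance. After updating the sequence counts and Imap file, I would fix the tree as ((recipient, sister), donor) and add one introgression edge from donor to recipient, assuming the simulated event is a pulse. The fit would use the strict clock, the generating substitution model and no diploid phasing, with theta and root age priors scaled to the triplet and a uniform prior on the introgression probability, phi.

For the Bayes factor, I would use the Savage-Dickey approximation, dividing the prior probability that phi lies below a small cutoff, such as 0.001, by the corresponding posterior probability. The chains need enough effective samples to resolve that tail near the threshold. The fraction of introgression replicates exceeding 100 estimates power, and the fraction of null replicates estimates the false positive rate, each with a binomial interval. Go ahead with the triplets, since this question needs no larger runs.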